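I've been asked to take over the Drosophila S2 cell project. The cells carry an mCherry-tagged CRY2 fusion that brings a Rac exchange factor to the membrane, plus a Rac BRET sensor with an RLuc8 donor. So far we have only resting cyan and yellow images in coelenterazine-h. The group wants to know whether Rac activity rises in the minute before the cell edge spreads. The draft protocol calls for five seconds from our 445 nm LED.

I'll change the stimulus to a single 100 ms pulse at 490 nm, filtered to keep out light near 440 nm. That should still activate CRY2. The drafted exposure could suppress RLuc8/coelenterazine-h emission for up to about two minutes, covering the whole minute we care about. Because cyan drops proportionally more than yellow, the ratio would rise and I could mistake it for Rac activation.

I'll focus using mCherry, begin around 55 µW/cm², and settle on the smallest dose (irradiance × time) that consistently moves the red signal to the membrane.

I also need S2 cells with the sensor but no CRY2, given the same substrate and flash. Their ratio should hold steady. Unlit cells would tell me nothing about what light does to the reporter. I'll look at both raw channels, although a cyan dip alone won't settle anything, since true BRET increases cause one too.

Support for these settings comes from HeLa cells, so I'll confirm both recruitment and a flat control in our fly cells before timing anything.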